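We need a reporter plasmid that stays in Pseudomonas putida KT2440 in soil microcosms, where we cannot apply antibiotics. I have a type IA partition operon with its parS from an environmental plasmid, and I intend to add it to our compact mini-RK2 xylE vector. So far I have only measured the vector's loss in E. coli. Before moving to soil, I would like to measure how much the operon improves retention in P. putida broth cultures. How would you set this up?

Build the plasmid so that ParB stays confined to the cassette. This protein travels along DNA from parS and can shut down nearby genes, potentially including trfA, your marker or xylE. Simple insertion could therefore make you reject a useful operon. The remedy is a pair of lac operators kept occupied by LacI made from the plasmid itself.

1. Measure empty-vector loss in KT2440, since the E. coli rate may not carry over. Mini-RK2 can be almost completely stable. If yours is, make an unstable test version by weakening the trfA promoter and repressing it with RK2 KorA and KorB, omitting IncC.
2. Place the entire operon, including its promoter and accessory genes, and then parS between two cloning sites. Put one symmetric, high-affinity lac operator beyond each site. The origin, trfA, resistance gene and xylE all belong outside this region.
3. Install lacIq on the backbone. This is what makes the operators useful, as unoccupied operators block nothing. Extra repressor can raise retention severalfold in E. coli, though the gain in your host may differ.
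4. Grow the cells without IPTG or any other lac inducer, so that LacI stays bound.
5. Make four versions: backbone alone, backbone with lacIq, backbone with the flanked cassette, and backbone with both.
6. Propagate three independent cultures per version without selection. At generations 0, 20 and 40, spread samples on antibiotic-free agar. Retention is the number of XylE-positive colonies divided by the total. Verify by replica plating that color tracks the plasmid.
7. Compare copy numbers by qPCR to look for effects on replication.

Judge each cassette plasmid against the empty vector with the same lacIq status. A benefit seen only with lacIq points to interference from spreading.

Support for this approach is limited to E. coli, and its mechanism is inferred. Run the full set in P. putida before committing to the microcosms.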